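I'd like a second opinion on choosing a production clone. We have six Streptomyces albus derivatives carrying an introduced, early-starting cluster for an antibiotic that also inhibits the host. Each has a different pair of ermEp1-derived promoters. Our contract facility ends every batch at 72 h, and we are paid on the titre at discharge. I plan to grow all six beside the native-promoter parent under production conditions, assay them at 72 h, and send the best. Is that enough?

Ranking strains from one harvest is the usual approach, and its weakness is that it can undervalue a strain that produces on a different schedule. In heterologous pamamycin producers, for example, ermEp1 derivatives can make product appear later and keep accumulating after the parent peaks. That matters when you could move the harvest to collect the extra material.

Your batches end at 72 h, and only the titre then earns anything. A clone that would overtake the others on day five offers you no benefit, so your single harvest measures exactly the right quantity.

Grow the six derivatives and the parent in triplicate from matched inocula, using the production medium and conditions as planned. Harvest them all at 72 h, extract them identically, and quantify the product you are paid for against the same standards. Compare the means alongside the spread among replicates.

You do not need a time course for this choice. Send the clone with the highest reproducible 72 h titre, or keep the parent if none beats it.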